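Dark worms look like an antioxidant triumph. Give nematodes the sulfide donor GYY4137 alongside a dye for superoxide, and they may scarcely glow. But the donor can quench the dye, by chemistry still unknown, so darkness says little about superoxide.

A luminescent sensor of DNA damage can likewise fade under heavy peroxide treatment, although the molecule it detects is still there. Oxidation may be upsetting the light-producing reaction. Each chemical tampers with the gauge meant to judge it.

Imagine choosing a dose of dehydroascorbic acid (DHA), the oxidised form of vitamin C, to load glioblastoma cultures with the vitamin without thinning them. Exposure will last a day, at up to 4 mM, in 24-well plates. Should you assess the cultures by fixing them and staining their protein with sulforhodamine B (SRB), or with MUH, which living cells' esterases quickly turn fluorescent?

The quicker option needs a reaction that the treatment could influence, so its glow might stop tracking cell number. Esterases are the gauge here, and DHA the possible meddler. This time, though, the reading errs high, and you could approve a damaging dose. Perhaps the remaining cells each process more substrate, an idea still untested.

In glioblastoma cells, MUH can register almost nothing after DHA while SRB falls by as much as half, a loss that counting supports. This happens even though the two agree about ordinary ascorbate. Take SRB, and count cells in parallel wells. If you also want MUH, read it first and then fix those same wells, accepting a dose only when staining and counts hold steady.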